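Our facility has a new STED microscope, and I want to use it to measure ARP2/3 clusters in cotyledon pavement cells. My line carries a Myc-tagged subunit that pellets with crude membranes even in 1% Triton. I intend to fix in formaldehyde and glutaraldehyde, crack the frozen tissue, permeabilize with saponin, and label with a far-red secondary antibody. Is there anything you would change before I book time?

**Best answer:** Change the fixation, because STED cannot resolve protein that has washed away. Aldehydes alone may leave ARP2/3 extractable, whatever your pellet shows, and saponin has not been shown to prevent that.

Crosslink first with fresh 400 µM MBS (3-maleimidobenzoic acid N-hydroxysuccinimide ester) for 20 minutes. Then include 200 µM MBS during your one-hour aldehyde fixation. Both baths should contain 0.05% Triton and no Tris, glycine or thiols. After cracking, permeabilize with 0.1% Triton.

The loss is unquantified, so first check preparations with and without MBS at identical confocal settings.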